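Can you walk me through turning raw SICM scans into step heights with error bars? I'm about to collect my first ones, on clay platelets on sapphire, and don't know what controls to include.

Clay and sapphire differ in charge, which can distort a 1 nm step by more than its height, even in 150 mM salt. For thickness, use clay-on-clay steps, where the pipette's standoff should cancel.

1. Calibrate z on a small certified step, and scan bare sapphire for noise.
2. Start around 150 mM KCl, 100 mV and a 1% setpoint, at fixed pH.
3. Repeat at reversed bias and higher salt. Heights that shift indicate charge artefacts, so check that stacked steps don't. Don't average polarities, since strongly charged surfaces still read low.
4. Mask the platelets and level using only sapphire, avoiding its terrace edges.
5. Subtract the adjacent lower surface's mean from each platelet's interior mean, excluding edges.
6. Measure about 20 platelets across three preparations and pipettes, grouping by layer count and underlying surface.
7. Report a 95% confidence interval from preparation means, not pixels, stating calibration uncertainty and bias dependence separately.

Cross-check a few by AFM in the same solution. Heights above sapphire need AFM or, more roughly, a modelled standoff correction.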